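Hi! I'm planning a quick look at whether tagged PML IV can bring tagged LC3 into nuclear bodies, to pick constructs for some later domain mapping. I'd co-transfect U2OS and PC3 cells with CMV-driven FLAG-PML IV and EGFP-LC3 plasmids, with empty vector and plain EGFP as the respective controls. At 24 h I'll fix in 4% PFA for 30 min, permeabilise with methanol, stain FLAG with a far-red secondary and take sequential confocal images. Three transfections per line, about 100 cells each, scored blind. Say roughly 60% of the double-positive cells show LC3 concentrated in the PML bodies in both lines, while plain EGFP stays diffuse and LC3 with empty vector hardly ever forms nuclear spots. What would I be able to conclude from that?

Over 24 hours, a transfected cell accumulates abundant PML IV and builds enlarged nuclear bodies, which EGFP-LC3 repeatedly encounters as it diffuses through the nucleus. This could retain LC3 more strongly than natural PML levels would. That would matter for a claim about endogenous proteins, but the aim here is to choose tagged constructs for mapping under these same conditions, so it does not undermine the result.

The cell also experiences transfection stress, which can induce autophagy or aggregation of EGFP-LC3. To explain the pattern, that would have to produce nuclear spots specifically at PML bodies in most cells. Empty-vector cells undergo the same handling and hardly ever form spots, while diffuse plain EGFP argues against trapping through the tag or signal from the far-red stain. PFA then immobilises the proteins before methanol reaches them, making wholesale relocation during staining unlikely.

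The result would show that overexpressed FLAG-PML IV recruits EGFP-LC3 into nuclear bodies in both U2OS and PC3 cells, in a manner dependent on the LC3 portion. It would not establish direct binding or endogenous recruitment. The constructs are suitable for domain mapping, and roughly 60% against a near-zero background leaves ample room to detect mutants that lose recruitment.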